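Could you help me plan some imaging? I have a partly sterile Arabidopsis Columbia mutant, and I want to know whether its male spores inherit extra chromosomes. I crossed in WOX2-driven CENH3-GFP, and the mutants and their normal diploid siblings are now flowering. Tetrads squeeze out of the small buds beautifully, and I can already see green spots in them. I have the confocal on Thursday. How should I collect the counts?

Thin-walled young spores are the usual choice, but meiocytes, tetrads and young microspores typically carry an autofluorescent green dot, even without a transgene. It mimics a centromere until it disappears at the mid-uninucleate stage, and WOX2-driven labeling starts later still.

On Thursday, choose late uninucleate microspores, which are enlarged and vacuolate with one decondensed nucleus. Skip dividing cells with doublets, count through whole-nucleus z-stacks, and compare mutants with siblings. Counts above five indicate gain. Results vary between labs, so first confirm that nontransgenic spores at this stage lack dots at identical settings.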